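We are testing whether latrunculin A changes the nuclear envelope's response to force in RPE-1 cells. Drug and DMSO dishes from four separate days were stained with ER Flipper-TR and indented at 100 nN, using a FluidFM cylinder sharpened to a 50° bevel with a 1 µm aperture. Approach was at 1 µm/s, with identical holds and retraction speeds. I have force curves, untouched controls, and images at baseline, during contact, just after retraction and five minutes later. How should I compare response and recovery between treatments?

Subtract each cell's own baseline from its indented envelope lifetime, and compare that difference directly between latrunculin and DMSO. This standard comparison suits your experiment. It would be doubtful with pyramidal tips, which spread more load into the ER, can obscure cytoskeletal drug effects and appear to stress the cell again on their way out. Your sharpened cylinder loads locally and avoids that extra rise, so you can read retraction as unloading.

Work through the data as follows.

1. Outline the envelope, ER and contact site separately, ideally without knowing the treatment. Keep the strong contact signal out of the envelope average.

2. Run a two-exponential reconvolution with the short component fixed within each image, and carry the long lifetime forward.

3. Review the force curves. Cylinders usually puncture at about 10–50 nN, so your measurements probably describe penetrated cells. Apply the same quality criteria to both groups.

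4. Compute the loading difference at the same point in every hold. Show the baselines too, since the drug could shift them before any contact.

5. Subtract the last contact value from each of the two later values. Expect the immediate change to be near zero or slightly negative. Use the five minute change as your recovery measure, since two images are too few to establish a decay curve.

6. Correct for drift using untouched cells from the matching treatment over the same interval.

7. Estimate the drug minus vehicle difference for loading and for recovery, accounting for cells sharing a dish and day. Give confidence intervals and show whether the four days agree.

Actin disruption may raise envelope lifetime relative to vehicle, although evidence across cell types is sparse, so use a two-sided test. Report the outcome as a lifetime change, with tension as its likely interpretation, because Flipper responds to how lipids are packed.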